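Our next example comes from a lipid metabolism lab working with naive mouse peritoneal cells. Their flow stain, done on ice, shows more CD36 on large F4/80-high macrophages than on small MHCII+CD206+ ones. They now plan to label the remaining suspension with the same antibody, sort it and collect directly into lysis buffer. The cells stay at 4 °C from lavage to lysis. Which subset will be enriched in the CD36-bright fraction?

The usual approach is to read the ranking straight off the cold stain, and its flaw is that cells can change once you warm them. MHCII-high macrophages gain surface CD36 within 20 minutes at 37 °C, perhaps through trafficking. In a warm BODIPY C16 assay, the small, dim MHCII+CD206+ cells actually outdo the residents. Were we predicting that assay, we would trust CPT1A, mitochondrial potential and Cd36/Pparg transcripts over brightness or size, and then measure uptake.

But look at the temperature here. These cells remain at 4 °C until they are lysed. Membrane traffic is largely halted, and the sorter responds to antibody bound to the cold cell surface, precisely what the first stain measured. Nothing in this procedure gives the ranking an opportunity to turn over.

So go with the straightforward answer: the bright fraction will be enriched for F4/80-high residents. Block Fc receptors, stain as before, gate live single macrophages, and collect the bright end of the distribution. You need no warmed aliquot or enzyme panel to make this call.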